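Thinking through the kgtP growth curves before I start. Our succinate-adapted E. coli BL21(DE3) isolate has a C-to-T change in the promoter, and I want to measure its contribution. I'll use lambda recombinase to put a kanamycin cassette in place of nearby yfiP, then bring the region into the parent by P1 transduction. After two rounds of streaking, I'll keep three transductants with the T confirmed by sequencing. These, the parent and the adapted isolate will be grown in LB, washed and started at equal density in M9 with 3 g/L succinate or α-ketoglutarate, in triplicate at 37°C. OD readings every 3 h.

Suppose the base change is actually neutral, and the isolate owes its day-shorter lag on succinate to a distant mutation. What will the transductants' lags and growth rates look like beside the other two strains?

If the T is neutral, the transductants should behave like the parent. P1 carries only about 100 kb, so a distant causal mutation won't travel with the marker, and the short lag will stay with the adapted isolate.

The transductants also gain a kanamycin cassette and lose yfiP. Could that, or the transduction itself, imitate adaptation? It would have to cut about a day from the lag. The cassette sits several kilobases from the kgtP promoter, and I have no reason to expect either it or the deletion to improve succinate uptake. Any burden is more likely to slow growth slightly, which is the wrong direction and far too small to resemble a difference spanning about eight readings. Two rounds of streaking should clear residual phage, and a chance mutation is unlikely to be shared by three separate transductants. None of this changes the prediction.

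On succinate, then, I expect all three transductants to have the parent's long lag, give or take a few readings, and about the parent's growth rate once they start. The adapted isolate should take off roughly a day earlier, and will also grow faster only if its distant mutation affects rate as well as lag. On α-ketoglutarate, the transductants should again track the parent. That pattern would tell me the C-to-T change alone does not confer the shorter lag.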